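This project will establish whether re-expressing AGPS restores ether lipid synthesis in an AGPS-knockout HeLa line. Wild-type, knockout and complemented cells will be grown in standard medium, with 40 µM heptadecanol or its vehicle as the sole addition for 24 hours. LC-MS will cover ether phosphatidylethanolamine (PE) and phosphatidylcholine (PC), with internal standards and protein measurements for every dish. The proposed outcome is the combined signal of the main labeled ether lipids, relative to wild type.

**Choice of outcome.** Combining classes misleads when cells receive palmitate, which lowers labeled ether PC in wild type and restores only ether PE in beta-oxidation-deficient cells. These cultures receive no extra fatty acid. Both classes should therefore register the synthesis defect, and we will use the combined outcome as proposed.

**Analysis steps.**

1. We will integrate the main labeled products, O-37:4, O-37:5, O-39:6 and O-39:7, in PE and PC. We will retain species that are abundant and increase with labeling time in wild type, using the same set for all lines.
2. We will omit odd-chain diacyl lipids, because cells make them without peroxisomes.
3. Each abundance will equal (species area / class standard area) × standard amount / mg protein. PE(14:0/14:0) and PC(14:0/14:0) will serve as standards. Values will be in arbitrary units, since detector response differs among species.
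4. We will subtract each line's vehicle abundance from its heptadecanol abundance and add the corrected values.
5. We will express the knockout and complemented totals as percentages of wild type, showing the individual biological replicates and their spread.

**Interpretation.** The knockout should show almost no synthesis and will serve as the negative control. A clear rise in the complemented line will count as restoration, and its distance from wild type will indicate how complete that is. Substantial signal in the knockout will prompt a review of peak assignments and genotype. As routine quality control, we will confirm that individual species, including PE(O-39:7) and PC(O-37:4), follow the total.

**Scope.** Conclusions will concern net incorporation over 24 hours. They will not extend to the cells' own fatty alcohol supply, because heptadecanol enters the pathway after FAR1.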